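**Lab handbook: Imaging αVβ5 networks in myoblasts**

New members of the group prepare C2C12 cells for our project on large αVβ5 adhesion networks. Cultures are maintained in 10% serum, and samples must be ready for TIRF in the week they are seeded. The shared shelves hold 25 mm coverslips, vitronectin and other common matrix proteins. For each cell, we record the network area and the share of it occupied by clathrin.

1. **Use fibrillar collagen I as the coating.** It produces networks in one to three days. Vitronectin is the natural ligand, but large networks take about ten days on it. The mechanism is unknown, so do not assume that dilute acidic collagen or serum-free medium will work.
2. Chill the coverslips and reagents to prevent early gelling. On ice, mix 400 µL of rat-tail collagen I (3–4 mg/mL) with 50 µL of 10× DMEM.
3. Add 50 µL of 10× reconstitution buffer, giving about 26 mM sodium bicarbonate and 20 mM HEPES. Confirm a pH near 7.4, which allows fibrils to form.
4. Centrifuge at 9,000 g for 3 minutes at 4 °C to clear bubbles and aggregates.
5. Spread a very thin film with a pipette tip, because TIRF penetrates only about 100–200 nm.
6. Rest the coverslips on ice for 5 minutes, then polymerize for 30 minutes at 37 °C in 5% CO₂. Keep them wet, seed the cells, and fix after 48–72 hours.
7. Stain αV, stonin1 and clathrin. Good antibodies to mouse β5 are scarce, and stonin1 is needed because integrin also marks focal adhesions. On a spare coverslip, confirm that networks lack paxillin or vinculin.
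8. **Outline the interconnected αV- and stonin1-positive structures first.** Then calculate coverage = clathrin-positive area inside the outline / total network area. Expect most of the network to lack clathrin, so a clathrin outline would greatly understate its size. The exact share is uncertain and needs measuring in your cells.
9. Check specificity with Matrigel, which suppresses networks but spares coated pits, and with β5 depletion, which should make stonin1 diffuse.
10. On your first run, score the fraction of cells with networks on collagen and vitronectin at 24, 48 and 72 hours, because the evidence for collagen's speed comes only from representative images.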